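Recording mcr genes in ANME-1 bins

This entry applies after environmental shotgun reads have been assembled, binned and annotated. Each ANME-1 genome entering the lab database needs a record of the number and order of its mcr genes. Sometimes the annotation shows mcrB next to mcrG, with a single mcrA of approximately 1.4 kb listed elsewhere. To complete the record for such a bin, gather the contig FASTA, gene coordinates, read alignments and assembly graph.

1. Note each gene's distance from the contig ends. This separates genes cut by assembly from short genes lying wholly inside a contig.

2. Always search the unprocessed sequence between mcrG and the contig end against full-length ANME-1 McrA, using six frames. The operon's mcrA may survive only as an uncalled fragment, invisible to protein-list searches. Align very short stretches as nucleotides.

3. Identify the genes surrounding the listed mcrA. XerC/XerD-type integrases on either side suggest a second, truncated copy.

4. Place both sequences on a full-length reference (about 1.7 kb). Shared positions beyond assembler overlap, with different neighbors, indicate two loci. Complementary pieces at contig ends could be one gene.

5. Review junction reads, the graph, coverage and contig taxonomy, since misassembly or misbinning could mislead you.

6. Enter "probable mcrBGA plus separate truncated mcrA" when steps 2 and 3 are both positive. Enter "unresolved" when there is insufficient sequence after mcrG. Completeness scores cannot decide this.

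7. Confirm important cases with PCR or long reads, because the arrangement is documented only in MAGs. Do not infer impaired methane oxidation, as the short copy's function is unknown.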